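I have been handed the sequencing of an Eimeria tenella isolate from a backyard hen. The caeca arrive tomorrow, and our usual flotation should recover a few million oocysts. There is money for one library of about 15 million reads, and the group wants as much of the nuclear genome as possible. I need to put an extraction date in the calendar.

Most people would extract immediately after cleaning or sporulation, but that could leave me below 1× coverage. I will book week five, keeping the cleaned oocysts agitated in 2% potassium dichromate at about 21°C until then. Hen and bacterial DNA probably decays during the wait, and coverage can climb some fortyfold, mainly well after sporulation has finished. Organelles will still account for little of the parasite's DNA. Since five weeks is only a loosely established guide, I will run weekly qPCR and extract when parasite nuclear copies per nanogram flatten out.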